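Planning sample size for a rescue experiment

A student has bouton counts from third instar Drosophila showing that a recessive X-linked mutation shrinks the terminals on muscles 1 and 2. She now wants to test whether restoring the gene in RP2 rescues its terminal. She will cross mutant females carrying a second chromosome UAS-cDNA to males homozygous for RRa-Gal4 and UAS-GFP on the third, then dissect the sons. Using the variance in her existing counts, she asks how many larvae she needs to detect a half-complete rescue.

The calculation presumes that RP2 expresses the cDNA, and this cross may not achieve that. Each son receives a single driver-reporter chromosome, D. Late larvae of that kind should be treated as aCC-only, with labeling on muscle 1. RP2 and the terminals on muscles 2, 9 and 10 appear with a second copy. More dissections cannot compensate for an untargeted cell.

She should therefore use balancers with larval markers to introduce D into the mothers as well, and collect mutant/Y; UAS-cDNA/+; D/D sons. Unrescued mutants and wild-type controls must also be D/D.

Because the evidence is qualitative and varies among laboratories, she should stain a pilot for GFP and HRP under her final conditions. It must confirm the restored protein in RP2 and establish f, the fraction of larvae with a traceable RP2 terminal.

For 80% power at a two-sided 5% level, she then needs about 16s²/(d²f) larvae per group. Here s is the standard deviation of per-larva RP2 counts, and d is half the mutant deficit in that neuron.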